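A western blot for an attached group, such as phosphate, should tell you whether a protein carries it. However, some protein assemblies withstand the sample detergent and keep that group out of the antibody's reach until they are taken apart. Routine preparation does not necessarily expose everything that a sample contains.

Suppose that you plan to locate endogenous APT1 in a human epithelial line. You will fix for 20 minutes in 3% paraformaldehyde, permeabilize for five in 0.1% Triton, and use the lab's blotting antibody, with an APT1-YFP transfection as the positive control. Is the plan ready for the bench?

It too trusts routine preparation to uncover a site, and any site left covered will go uncounted. Fixed APT1 probably conceals its epitope much as the assembly conceals its phosphate. Overexpression can give signal regardless, so your control may pass while the native protein is missed.

Denaturing retrieval can reveal that protein, mostly in mitochondria. Outcomes in other labs are mixed, so check it first:

1. Fix and quench parental and knockout cells, reserving some of each for Triton.
2. Incubate the others for 30 minutes in 5% SDS in Tris-EDTA, pH 9.0.
3. Heat at 95°C for 5 minutes, cool, wash three times, block and stain.
4. Confirm that the organelles keep their shape.
5. Choose the treatment giving signal in parental cells alone, disregarding the fusion's Golgi and plasma membrane pattern, which probably reflects its tag.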